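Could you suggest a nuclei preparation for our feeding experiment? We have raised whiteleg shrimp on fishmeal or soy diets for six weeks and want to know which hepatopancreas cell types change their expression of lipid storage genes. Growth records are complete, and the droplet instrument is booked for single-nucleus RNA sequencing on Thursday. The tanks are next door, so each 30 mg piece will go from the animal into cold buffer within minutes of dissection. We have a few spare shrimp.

A hasty plan based on the organ's name would leave out detergent and could leave many of your nuclei inside intact cells. That omission suits frozen hepatopancreas, where thawing in buffer frees the nuclei and Tween-20 then attacks them directly. Your pieces come straight from the animal and are never frozen. Their cell membranes still need opening, so use standard Tween-salt-Tris buffer.

Put each piece into 1 mL of ice-cold salt-Tris buffer containing 0.03% Tween-20 and 0.01% BSA. Mince on ice for five to ten minutes, starting at the shorter end. Pass the suspension through 40 µm and then 20 µm strainers to protect the chip from debris, rinse with 1 mL of buffer, and add 3 mL of detergent-free wash containing 40 U/mL RNase inhibitor. Spin at 500 g for five minutes at 4°C and resuspend in 600 µL of wash.

Rehearse on a spare shrimp before Thursday and stain the product. Choose the shortest mincing time that gives free, smoothly outlined nuclei, and use it for both diets.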